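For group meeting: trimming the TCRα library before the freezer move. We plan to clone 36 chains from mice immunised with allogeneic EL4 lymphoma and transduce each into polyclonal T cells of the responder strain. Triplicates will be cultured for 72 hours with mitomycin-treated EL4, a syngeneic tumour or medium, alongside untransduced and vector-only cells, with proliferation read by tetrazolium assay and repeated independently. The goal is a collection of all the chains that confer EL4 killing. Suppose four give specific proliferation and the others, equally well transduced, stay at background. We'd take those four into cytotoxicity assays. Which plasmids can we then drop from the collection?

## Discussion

Dropping a plasmid would mean treating a lack of proliferation as proof that the chain cannot confer killing, so that is the step I'd examine. Equal transduction removes poor delivery as an obvious explanation, the syngeneic tumour controls for nonspecific responses, and independent repeats limit chance. Those features make the four positives credible, but they say less about the negatives.

Each introduced α chain pairs with many endogenous β chains, and perhaps only a small fraction of those pairs will recognise EL4. Their response must then rise above the existing alloreactivity of the polyclonal cells. Tetrazolium reports the metabolism of the whole well, including any remaining activity from mitomycin-treated tumour cells, so a modest expansion could easily disappear in that background.

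More fundamentally, killing and proliferation have different requirements. An activated cytotoxic cell can release its granules after very little receptor engagement, whereas division needs more sustained signalling and support from costimulation or IL-2. Your cells will probably have been activated for transduction, so some could kill EL4 efficiently without expanding further. Killing might even lower the tetrazolium signal by removing metabolically active stimulators. Repeating the assay would reproduce these blind spots.

I therefore think there is a substantial risk that some of the other 32 chains confer killing, although I can't predict how many. Testing only the four would never reveal them, and your goal is a complete collection.

I would drop none on the proliferation result. Move all 36 plasmids, which take up less than one freezer box, and run the direct cytotoxicity assay on all of them across several effector-to-target ratios, with your vector-only and syngeneic controls. Only chains that repeatedly add no EL4 killing should become candidates for disposal.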